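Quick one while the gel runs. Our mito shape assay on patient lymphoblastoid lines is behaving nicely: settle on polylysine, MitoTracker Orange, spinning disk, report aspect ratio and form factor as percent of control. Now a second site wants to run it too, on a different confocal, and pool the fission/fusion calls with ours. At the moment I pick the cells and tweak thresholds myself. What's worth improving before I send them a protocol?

The biggest improvement is to take yourself out of cell picking and thresholding, since your judgement won't transfer and percent of control won't cancel differences in resolution.

1. Automate selection. Acquire fields at preset positions and analyse every cell that passes written rules for viability, clumping and signal. Code the lines so operators are blind.

2. Freeze one analysis pipeline. Adaptive thresholding in Fiji's Mitochondria Analyzer is a sensible choice. Tune it on pilot images from both microscopes, lock it, and process all raw files centrally.

3. Match sampling. Aim for a 1.4 NA oil objective, 70 to 100 nm pixels and whole-cell stacks at 0.25 µm steps, without saturation. Lymphoblasts are round, so projections create false connections. Measure in 3D if both instruments are fast enough, or use a defined single plane. If their scanner is too slow for live cells, validate warm formaldehyde fixation at both sites, using the fixable CMTMRos form of the dye.

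4. Specify the handling. Send frozen stocks and fix passage range, culture density, time since feeding, dye loading, settling time and temperature. Dye uptake depends on membrane potential, so check any dim patient lines with TOM20 staining.

5. Share reference samples. Include the same two or three control lines in every run, plus a fragmented control, such as 10 µM FCCP for 30 to 60 minutes after dye loading.

6. Check the raw baseline, which percent of control hides. If controls are tubular, the usual reading holds. If they are dots with form factor near 1, budding during fission can raise both indices, just as elongation does. In that case, report a rise as "less circular" until you've measured mitochondrial size in representative lines, ideally by electron microscopy. Smaller profiles support fragmentation, and longer ones elongation.

7. Agree on the statistics. Keep raw values, aim for about 50 cells per line on each of three days, and model site, run and donor, with donor as the biological replicate.

Before pooling, run five or six coded lines spanning your range at both sites and plot the differences against the means. If effect sizes disagree, analyse each site separately and combine standardised effects. Once the direction is clear, I'd label the calls "fragmented" and "elongated", since shape alone can't distinguish more fission from less fusion.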